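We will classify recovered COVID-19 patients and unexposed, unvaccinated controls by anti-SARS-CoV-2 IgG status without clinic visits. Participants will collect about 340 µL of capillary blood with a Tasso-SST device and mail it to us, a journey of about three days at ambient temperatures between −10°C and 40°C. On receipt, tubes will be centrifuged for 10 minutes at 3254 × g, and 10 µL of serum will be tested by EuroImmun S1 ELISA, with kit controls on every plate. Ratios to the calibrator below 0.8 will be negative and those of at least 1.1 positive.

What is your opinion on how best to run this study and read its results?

The main question is whether three days in the post, uncentrifuged, could change anyone's classification. IgG is robust over that period, even at temperatures approaching 40°C. Freezing or heat may haemolyse some samples, but serum is diluted about a hundredfold and the wells are washed, so interference should be small. Both groups share these conditions, and modest drift would matter only for samples already close to a cutoff. A 340 µL collection should yield roughly 100–150 µL of serum, ample for repeats.

Most recovered patients should test positive and nearly all controls negative. A few patients may be negative through weak or waning responses, so record time since infection and read a negative as no detectable anti-S1 IgG.

Run the study as planned, with both groups mixed across plates and kit controls within range. Report ratios below 0.8 as negative, those of at least 1.1 as positive, and those between as borderline, to be retested. The mailed samples should classify participants essentially as clinic-drawn serum would.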